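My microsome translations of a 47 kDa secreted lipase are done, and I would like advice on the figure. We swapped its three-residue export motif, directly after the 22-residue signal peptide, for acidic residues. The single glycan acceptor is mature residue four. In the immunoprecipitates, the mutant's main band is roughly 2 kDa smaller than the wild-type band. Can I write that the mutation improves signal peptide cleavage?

The usual reading treats the lower band as better cleaved, but your signal peptide weighs about 2.4 kDa, much like one glycan. Acidic residues just ahead of an intact sequon can block glycosylation without affecting cleavage, whereas wild type can be glycosylated beside its working export motif.

Change the acceptor to glutamine in wild type, your mutant and a cleavage-blocked construct. Translate all five, with and without subsequent proteinase K treatment, and compare protected bands after running the 26 kDa marker off the gel.

A mutant level with both cleavable glutamine constructs, below wild type, is cleaved but lacks its glycan. One above its own glutamine version is glycosylated. If those two standards differ, the uncleaved one helps distinguish charge from failed cleavage. Also add Endo H, which should lower wild type but leave an unglycosylated mutant alone. Outcomes differ between labs and between acidic mutants, so let these lanes decide your wording.

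If the glycan is absent, check that glycan-free wild type still binds and is secreted, then compare the motifs in that background.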